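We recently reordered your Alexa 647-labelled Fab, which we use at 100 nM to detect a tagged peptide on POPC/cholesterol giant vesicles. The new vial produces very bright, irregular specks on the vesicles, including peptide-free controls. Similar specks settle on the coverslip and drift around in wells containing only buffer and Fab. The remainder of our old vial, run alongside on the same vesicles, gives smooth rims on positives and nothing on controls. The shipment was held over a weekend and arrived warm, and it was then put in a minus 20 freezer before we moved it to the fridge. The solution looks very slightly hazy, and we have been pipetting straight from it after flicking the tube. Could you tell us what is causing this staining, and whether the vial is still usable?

The specks are almost certainly Fab aggregates, probably formed during the warm shipment and subsequent freezing. The haze and particles in buffer alone point to the vial, and your old Fab clears the vesicles of blame. Send the supplier your comparison images and shipping history, and request a replacement.

Meanwhile, the soluble fraction may well be usable:

- Spin at 15,000 to 20,000 g for 15 minutes at 4 °C and transfer the upper supernatant to a low-binding tube. A blue pellet supports aggregation. Avoid flicking, which resuspends it.
- Measure absorbance at 280 and 650 nm, subtracting 3% of the 650 reading from the 280 reading, to find how much Fab remains.
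- Compare it with the old vial at a true 100 nM on positive vesicles, peptide-free vesicles and buffer alone.
- If specks persist, try a low-binding 0.1 or 0.22 µm spin filter, or size exclusion if you have enough material.

Smooth rims of similar brightness and clean controls mean it is fine for detection. Discard it if the rims stay weak or the haze returns. For quantitative comparisons, use the old vial or the replacement, since soluble Fab can also have lost activity.

Keep the replacement dark at 4 °C unless the datasheet says otherwise, and spin it before each use.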